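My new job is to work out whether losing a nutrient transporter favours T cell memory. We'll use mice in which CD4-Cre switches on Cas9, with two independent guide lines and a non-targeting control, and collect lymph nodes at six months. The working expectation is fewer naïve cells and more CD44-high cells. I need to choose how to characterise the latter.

Everyone will ask about off-target cutting, but two independent guides address that. My concern is the long interval between an imperfect edit and the readout. If edited cells struggle, any that remain functional have months to replace them.

Here those could be cells that never activated Cas9, or that repaired the cut harmlessly. Expanding in a depleted mouse would make them CD44-high, and I'd announce a memory phenotype in cells with a working transporter.

In floxed CD4-Cre lines, undeleted cells are the first suspect for this pattern, even in young mice. For Cas9 I'll have to check. I'll sort naïve, CD62L−CD44+ and CD62L+CD44+ cells, both CD4 and CD8, at two and six months. Since the gene isn't floxed, I'll sequence the cut site in each fraction, scoring unedited, in-frame and frameshifted alleles. If the CD44-high cells retain a functional gene, I'll report that mutants were lost or outcompeted, and study memory by inducible deletion after a primary response.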